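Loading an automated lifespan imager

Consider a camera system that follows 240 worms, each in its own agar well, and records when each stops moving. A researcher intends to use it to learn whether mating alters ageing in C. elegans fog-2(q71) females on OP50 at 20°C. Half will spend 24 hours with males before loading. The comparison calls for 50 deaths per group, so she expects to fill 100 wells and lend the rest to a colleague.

A curve drawn straight from those stopping times would count many reproductive deaths as ageing. On ordinary individual plates, over half of unmated females rupture at the vulva, and about half of briefly mated ones die from eggs hatching inside them. Only 40–45% die of old age, so 50 wells might supply just over 20 suitable deaths.

These rates differ between labs, and imaging wells are a different kind of housing, so check them first. Follow about 30 females of each group in the instrument until death, inspecting each for cause. Divide the required deaths by the fraction dying of old age, and add a margin because a small pilot is imprecise. Provisionally, 50/0.40 gives 125 wells per group, with extra females set up to cover failed matings.

Define rupture beforehand as intestine extruding through the vulva, and log every loss by day, cause and group. The resulting lifespans describe only animals escaping both fates, so repeat the comparison counting both as deaths.

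Since 250 animals exceed the instrument's capacity, book a pilot followed by two runs, each containing both groups.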